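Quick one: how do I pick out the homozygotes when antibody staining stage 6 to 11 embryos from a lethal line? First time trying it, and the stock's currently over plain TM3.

Rebalance over TM3 ftz-lacZ, add anti-beta-galactosidase to your staining, and pick the embryos with no lacZ stripes. Plain TM3 has no marker you can score at these stages.

Cross your stock to one carrying the marked balancer over a different dominant marker, keep balancer progeny that lack that marker, and intercross them. Make sure you can distinguish your mutant chromosome from the old TM3 in those flies.

- Use an anti-beta-gal raised in a different species from your other primary, and give it its own channel. About 1:1000 is a reasonable start for a commercial antibody.
- Expect about a quarter of the embryos to be negative. Many more suggests weak staining, so check this before scoring phenotypes.
- Include DAPI to stage embryos and exclude unfertilized eggs, which are also negative.
- Take care at stages 6 and 7, when the signal is weakest. Learn the pattern at stages 9 to 11, then compare siblings of the same age.

TM3 hb-lacZ is a good alternative, with an anterior domain that is easy to spot. Many GFP balancers come on too late for your youngest embryos.

If you have an antibody against the missing protein, you may be able to score your current stock by loss of staining, provided the allele is protein-null and there is little maternal product.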